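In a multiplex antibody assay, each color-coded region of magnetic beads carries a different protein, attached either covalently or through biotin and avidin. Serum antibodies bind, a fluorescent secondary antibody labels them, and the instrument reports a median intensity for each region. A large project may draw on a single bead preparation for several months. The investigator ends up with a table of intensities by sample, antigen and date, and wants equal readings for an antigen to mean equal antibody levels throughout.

Within the linear range, write the background-subtracted signal for antigen j as S = C × P × A(j,t). Here C is antibody level, P is the plate effect, and A is the binding response of that antigen after storage time t.

Dividing by a plate-wide factor removes P but leaves A. Over weeks at 4°C, A can climb for one protein and sink for another, particularly among biotinylated antigens. Comparable readings therefore require holding A steady from the start.

Freezing slows protein change, and coupled magnetic beads generally tolerate one thaw. It follows that they should go into darkness at −80°C immediately after blocking, in portions used only once. Suspend them in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Allow wells × 500 × 1.25 beads per region per portion.

Two assumptions need checking. To test that freezing preserves A, compare frozen and refrigerated beads after 24 hours using triplicate positive-serum titrations, expecting matching curves and a CV generally under 10%. Couple failing antigens fresh. To test that A stays constant, plot freshly thawed control serum for every antigen on every plate, since the six-month frozen limit lacks a published time course.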